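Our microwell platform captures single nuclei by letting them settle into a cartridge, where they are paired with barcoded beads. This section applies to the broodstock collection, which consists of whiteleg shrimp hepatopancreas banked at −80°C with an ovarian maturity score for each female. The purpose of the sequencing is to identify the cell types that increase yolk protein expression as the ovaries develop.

1. Keep detergent out of the isolation buffer. These samples shed their nuclei on thawing, and the familiar Tween-20 treatment can damage them irreparably. That happens before loading, so it matters as much for microwells as for droplets. Use 0.01% BSA in 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂ and 11 mM MgCl₂.
2. Submerge 10–50 mg of still-frozen tissue in 1 mL on ice, so that emerging nuclei are buffered at once.
3. Cut for one minute, then triturate for 30 seconds each with P1000 and P200 tips. Skip any lysis hold, because only dispersal is needed.
4. Run the material through 40 µm and then 20 µm strainers, since debris can obstruct wells. Rinse with 1 mL of buffer.
5. Add 3 mL of BSA-free buffer containing 40 U/mL RNase inhibitor to preserve transcripts. Spin at 4°C and 500 g for five minutes, then resuspend to the cartridge's loading concentration.
6. Rehearse on expendable tissue, as these settings rest on limited evidence. Stained nuclei should have clean edges. Handle them more gently if they bleb.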